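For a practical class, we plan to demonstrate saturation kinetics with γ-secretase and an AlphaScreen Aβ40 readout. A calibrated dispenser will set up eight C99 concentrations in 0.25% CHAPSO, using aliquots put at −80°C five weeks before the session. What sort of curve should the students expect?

Novice pipetting would be the usual fear, but the dispenser removes it. What remains is a reagent made long before it is needed, and molecules can drift into new forms even when cold. On refrigerated respiratory syncytial virus, for instance, the fusion protein switches shape within days while remaining readily detectable.

Your C99 may likewise look fine by one measure. Expect a high plateau, but possibly scatter, lags or steps at the low end, probably because aggregates pull beads together and exaggerate scarce product. Students could mistake that for cooperativity.

Frozen C99 is especially troublesome after a week, so purify it on the day and start the reactions as soon as it is neutralised and quantified. Since synthetic standards won't expose the artifact, have each pair serially dilute a real low-substrate reaction, using C99-matched calibration. They should fit the curve only if concentration times dilution factor stays constant.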